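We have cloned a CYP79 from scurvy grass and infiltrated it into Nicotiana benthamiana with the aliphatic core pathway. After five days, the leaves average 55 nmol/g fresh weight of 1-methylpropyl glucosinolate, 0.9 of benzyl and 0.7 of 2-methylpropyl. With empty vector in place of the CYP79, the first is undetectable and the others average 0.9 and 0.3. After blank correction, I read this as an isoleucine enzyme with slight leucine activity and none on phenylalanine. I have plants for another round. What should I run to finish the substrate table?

Isoleucine is secure, but keep phenylalanine open. The host's own glucosinolate production can vanish when an active CYP79 is present. Your 0.9 nmol/g of benzyl could therefore be all host, all enzyme or a mixture, and repeating the same comparison cannot tell you which.

1. Rerun the candidate and empty vector beside CYP79D2, to check the benzyl background, and CYP79A2, to check the 2-methylpropyl background. Neither uses the amino acid it is checking. Match the downstream genes and every strain's dose, and measure all products throughout.

2. Drop the blank correction from your table. Show the measured values, each control and the detection limits.

3. Compare each enzyme control with empty vector. A fall means that host and enzyme contributions do not simply add. This check matters because suppression has been seen only rarely, with strong enzymes, and its cause is untested. Do not use these controls as new blanks, since your enzyme may suppress less.

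4. Where you need an attributed amount, quote max(0, M − B) to M, using the candidate mean M and empty vector mean B. That makes benzyl 0–0.9 nmol/g and 2-methylpropyl 0.4–0.7. These bounds omit sampling error and assume your enzyme does not boost host output.

5. Call leucine supported if its product significantly exceeds empty vector. Mark phenylalanine unresolved. If a comparably productive CYP79D2 clears the benzyl peak while your candidate retains it, weak activity is likely. Give microsomes phenylalanine alone and look for its oxime.

6. Repeat with the aromatic core genes before ordering or excluding substrates. Both sets handle both classes, and your leucine product could rise severalfold. If you try chain elongation genes, give them their own treatment, as they may hide a product.

Label the table with the host and pathway, since it cannot establish what the enzyme does in scurvy grass.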